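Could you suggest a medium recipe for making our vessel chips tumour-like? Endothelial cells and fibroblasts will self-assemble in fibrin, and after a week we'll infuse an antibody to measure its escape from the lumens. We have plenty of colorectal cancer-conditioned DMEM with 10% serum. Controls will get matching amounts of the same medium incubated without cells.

Most people would worry about mistaking serum effects for tumour effects, but your controls cover that.

I'd watch the freedom to apply lots of stimulus when the readout needs a later step to succeed. Strong induction can block what follows it. In frog egg extract, extra Cas9 nicks break more DNA yet can suppress completed repair, probably because the enzyme stays in the way. For you, generous conditioning could raise tumour markers while keeping antibody out of the vessels, which might pass for low leakage.

Feed one-third conditioned medium from 48 hours, because half or more warps networks and makes perfusion erratic. Remove supplemental VEGF and FGF after the first day, but pilot leaving them in, as some labs do successfully with unconditioned networks. The limit comes from just one line, so confirm your dose by passing 70 kDa dextran before adding antibody.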